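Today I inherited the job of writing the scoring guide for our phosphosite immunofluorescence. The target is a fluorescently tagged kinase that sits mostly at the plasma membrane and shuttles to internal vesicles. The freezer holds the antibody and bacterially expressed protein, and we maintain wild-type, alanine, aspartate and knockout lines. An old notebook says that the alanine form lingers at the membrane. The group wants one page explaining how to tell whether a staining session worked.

My first instinct is to call wild type positive and every mutant negative. But the tag shows where the kinase is plentiful, which need not be where it is phosphorylated. If it carries the phosphate only around the time it departs, a perfect session could leave the membrane dark. Even a phosphatase-sensitive recombinant band would not settle this, since kinases can come out of bacteria already phosphorylated.

I will begin with four lanes side by side: wild type, dephosphorylated wild type, alanine and aspartate. Should aspartate light up while the middle two stay weak, it becomes my candidate positive. Its epitope is permanent, so it could stain even where the real phosphate is quickly removed. That would tell me only that detection works, and plenty of antibodies do not bind mimics at all.

Next I need somewhere to look. The lingering alanine form suggests the vesicles.

The experiment that matters most is making that pool pile up. I will fix wild type with and without brefeldin A, initially 10 µM for 30 minutes, and check from the tag that trafficking responds. For membrane and interior separately, I will record intensity and antibody–tag correlation.

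My negatives get the drug too. The knockout must also lack relatives with the same epitope, and I must see for myself that the alanine line has no staining on its tag, because native relatives could contribute.

Then I will compare membranes. A stained mimic beside an unstained wild type would argue that the antibody gets in.

Numerical limits will come from repeating these controls on independent days. If the pattern holds, a session passes when the mimic matches its tag, drug-treated wild type acquires tag-associated internal signal, and drug-treated negatives acquire nothing comparable. It fails when a proven positive is blank or a negative copies the positive pattern. Dark untreated membranes will not count against it.

The precedent is just one antibody with overexpressed protein, so I need my own validation. I also cannot claim that phosphorylation releases the kinase, since the drug could induce the modification or the membrane epitope could be masked.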